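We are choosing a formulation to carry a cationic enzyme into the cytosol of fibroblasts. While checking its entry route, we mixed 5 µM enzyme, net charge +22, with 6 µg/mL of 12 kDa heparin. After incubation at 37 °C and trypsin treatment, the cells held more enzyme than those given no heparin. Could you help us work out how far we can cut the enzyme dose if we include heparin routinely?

Your mixture has ten enzyme molecules per chain, since 6/12 gives 0.5 µM heparin, yet a chain holds only about 55/22, or 2.5, judging by charge. Such an excess can produce large complexes and severalfold higher uptake, probably by endocytosis. Your extra enzyme may therefore be in endosomes, and it cannot yet justify a lower dose.

Map the response first at 0, 2, 6, 24, 72 and 150 µg/mL. Sites balance enzyme near 24, and competition is expected from about 72. Cutting the enzyme at fixed heparin also moves you toward inhibition. Repeat the series at each enzyme concentration, because ratios do not settle direction. Even low doses inhibit some cargo, and findings vary among labs.

Then look for particles by light scattering in unspun mixtures and enzyme alone. Compare uptake with and without heparin at 4 °C, and try a 20-sugar fragment at 37 °C. Particles, inhibition in the cold and no gain with the fragment together indicate aggregate endocytosis. Base the formulation on an assay of cytosolic enzyme activity.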